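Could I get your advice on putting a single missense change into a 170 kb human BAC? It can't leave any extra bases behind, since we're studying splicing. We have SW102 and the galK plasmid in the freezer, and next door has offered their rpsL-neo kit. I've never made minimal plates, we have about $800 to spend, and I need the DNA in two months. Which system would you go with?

I'd use galK in SW102. Both systems are seamless, but you already own this one, and its counterselection usually gives manageable background. The plates are easy, and four to six weeks is realistic.

Order 2-deoxygalactose (DOG) and oligos now. Autoclave the agar separately from the M63 salts, then add magnesium sulfate to 1 mM, biotin to 1 mg/l, leucine to 45 mg/l and chloramphenicol to 12.5 µg/ml. Add 0.2% galactose for the first round, or 0.2% each of glycerol and DOG for the second.

Move the BAC into SW102 and check its digest. Amplify galK with 50-base arms, treat with DpnI and gel-purify. Grow cells at 30 to 32 °C to an OD600 near 0.5, induce at 42 °C for 15 minutes, wash ice-cold and electroporate about 100 ng. Recover for an hour, wash twice in M9 salts to remove the rich medium, and allow three to four days on plates. Streak on MacConkey galactose with chloramphenicol and PCR-check isolated bright red colonies, since galK-negative hitchhikers spoil the next round.

Replace galK using about 200 ng of annealed 100-base oligos with the mutation central. Recover for 4.5 hours in 10 ml LB, wash and plate on DOG alongside an uninduced control. Screen 24 to 48 colonies even if the counts are similar, because deletions also survive. If they all fail, try a synthetic donor of about 500 bp.

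Sequence the edit and compare digests with the parent. Oligos, media and sequencing should fit within $800, possibly including whole-BAC nanopore sequencing. Keep a wild-type revertant from the same intermediate if funds allow, as it makes an excellent splicing control.

Borrow the rpsL-neo kit if DOG is delayed or you have no intermediate by week three. It works on LB, but needs a streptomycin-resistant host such as DH10B and often more screening.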